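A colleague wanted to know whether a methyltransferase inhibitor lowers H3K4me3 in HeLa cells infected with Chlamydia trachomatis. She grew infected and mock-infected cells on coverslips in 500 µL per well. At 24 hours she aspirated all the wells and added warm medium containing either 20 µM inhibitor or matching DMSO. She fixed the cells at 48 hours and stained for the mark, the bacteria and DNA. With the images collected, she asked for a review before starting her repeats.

Her inhibitor and DMSO wells can be compared fairly, but both were refed. Fresh medium at 24 hours partly suppresses the hypermethylation seen at 48 hours. Her DMSO wells therefore probably understate what infection does, leaving the inhibitor less signal to reduce. Because she changed every well, nothing on the plate can reveal the loss. Restored demethylase cofactors might explain the effect, though that is unproven.

She should run the repeats as follows.

1. Set up inhibitor, DMSO, untouched and fresh-medium-only wells, each with and without infection. Triplicates take 24 wells. Keep cell density, volume and feeding times the same between repeats.
2. Add the inhibitor to the medium already on the cells. The stock volume is well volume × final concentration / (stock concentration − final concentration), so 20 µM in 500 µL takes 1.0 µL of 10 mM stock.
3. At 24 hours, withdraw about 100 µL from the well, mix in the stock, return it and rock the plate. Do likewise with DMSO. Refeed only the fresh-medium wells. If replacement ever becomes unavoidable, refresh inhibitor and DMSO wells alike and retain the untouched set.
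4. At 48 hours, measure each nucleus, masking out inclusions because they also take up DAPI. Only some infected cells respond, so report intensities and the percentage of nuclei above twice the uninfected mean for that condition.
5. Confirm hypermethylation in untouched infected wells. Compare these with fresh-medium wells to see what feeding costs, and with DMSO wells to see whether dosing preserved the phenotype, which should not be assumed. Then compare inhibitor with DMSO.
6. Quantify inclusion fluorescence, since an inhibitor that slows the bacteria can lower the mark indirectly.

Her existing images remain usable as a test of the inhibitor in refed cells, but a weak effect there would be a poor reason to abandon it.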